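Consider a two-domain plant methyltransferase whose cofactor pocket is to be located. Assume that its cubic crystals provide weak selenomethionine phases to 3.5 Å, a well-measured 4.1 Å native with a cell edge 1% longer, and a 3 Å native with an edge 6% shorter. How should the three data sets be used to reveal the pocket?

Diffraction samples a molecule's transform at points fixed by the lattice. A non-isomorphous crystal samples it differently and so constrains the phases, whereas an isomorphous one largely repeats the measurements. Averaging exploits this within a molecular mask:

ρavg(x) = [ρ₁(x) + ρ₂(Rx + t)]/2.

Here R and t superimpose the molecules. The formula requires matching densities, which good resolution does not guarantee. In one cubic two-domain protein at least, a weak map improves with a 4 Å partner whose edge is 1–2% longer, yet is said to become unreadable with a 3 Å partner 6% shorter.

So average first with the 4.1 Å native, after confirming non-isomorphism, high multiplicity and strong outer-shell I/σ. Check the choice for this enzyme by comparing connectivity against identical runs with the other partner and with none.

A pocket requires finer detail. Molecular replacement searches for R and t afresh, so use each domain's averaged density as a separate search model in the shrunken crystal, then combine phases. Once both domains are interpretable, build the pocket at 3 Å.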